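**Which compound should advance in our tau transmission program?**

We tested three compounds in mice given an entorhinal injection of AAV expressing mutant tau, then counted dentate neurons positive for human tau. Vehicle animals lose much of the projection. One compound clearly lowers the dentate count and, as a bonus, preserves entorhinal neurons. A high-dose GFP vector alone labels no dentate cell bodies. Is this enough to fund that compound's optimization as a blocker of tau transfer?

**Best answer:** Hold that decision until you have co-injected GFP vector with the damaging tau dose, matching capsid, promoter, timing and total particles to GFP alone. Degenerating terminals may release AAV that transduces dentate neurons, so your compound could lower the count just by keeping axons alive. Your existing control had intact terminals and cannot favor tau transfer at any dose. If dentate GFP appears only with degeneration, these counts cannot rank transfer blockers. Vector release is supported only indirectly, so also look for transgene RNA in the tau-positive neurons.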